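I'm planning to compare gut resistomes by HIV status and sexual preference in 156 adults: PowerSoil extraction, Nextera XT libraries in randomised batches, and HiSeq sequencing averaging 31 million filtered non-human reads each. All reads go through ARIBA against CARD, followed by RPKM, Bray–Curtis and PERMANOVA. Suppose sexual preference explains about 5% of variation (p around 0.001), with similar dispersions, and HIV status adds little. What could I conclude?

Let's start with the read budget. If roughly 0.1% of 31 million reads come from resistance genes, we have about 30,000 informative reads per person. Dominant tetracycline, macrolide and beta-lactam genes should receive thousands each, while a gene making up 0.1% of the resistome gets about 30.

Could unequal depth create the group difference? ARIBA needs enough coverage to assemble a gene, roughly a few dozen reads per kilobase, and RPKM cannot restore one that was missed. Deeper samples will therefore reveal more rare genes. But Bray–Curtis on RPKM is driven by abundance. If a shallower sample loses twenty genes at 0.1% each, we lose 2% of its signal, against between-person dissimilarities that typically run to tens of percent. To explain 5% of the variation, depth would need to be drastically lower in many samples and also track sexual preference, which randomised batches make unlikely. It would matter much more for richness or presence–absence comparisons.

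Now we can size the effect. With 156 people, a two-level label explains about 1/155, or 0.6%, by chance. We have roughly eight times that, and similar dispersions support a shift in composition over a difference in spread. Its cause is less certain, because resistance genes travel with their bacterial hosts, and the groups may differ in community composition, antibiotic use or diet. HIV status may also overlap with sexual preference, so we should read each term adjusted for the other.

We could conclude that gut resistome composition has a real, modest association with sexual preference in this cohort, with HIV status adding little beyond it. Sequencing depth is an unlikely explanation. The groups will still overlap considerably, and the result does not establish causation, greater total resistance in either group, or the absence of HIV effects on individual genes.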